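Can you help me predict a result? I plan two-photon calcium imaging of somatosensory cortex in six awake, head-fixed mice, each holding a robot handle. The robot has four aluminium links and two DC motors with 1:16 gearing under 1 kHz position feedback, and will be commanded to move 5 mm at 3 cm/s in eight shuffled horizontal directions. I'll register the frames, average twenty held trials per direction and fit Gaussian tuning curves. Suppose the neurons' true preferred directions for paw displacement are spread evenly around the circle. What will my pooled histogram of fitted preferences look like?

Let's start with what has to be equal across our eight directions. We fit responses against commanded movement, so we need the paw to receive about the same displacement and speed each way. A forelimb is stiffer in some directions than others, and any resulting shortfall would be similar across mice. It would survive both shuffling and pooling, and could pull preferences toward the directions delivered best.

So we put the two sides of that contest on the board. A mouse weighs roughly 0.25 N, and its forelimb probably resists with hundredths of a newton, perhaps a few tenths when pulling hard. Against that we have rigid aluminium links and motors whose torque is multiplied about sixteenfold. Even a modest 5 mN·m motor would give roughly a newton at a 7 cm lever. Each movement lasts about 170 ms, giving the controller about 170 updates. To reshape broad tuning appreciably, we would need directional errors of perhaps 10–20%, or 0.5–1 mm. Load-dependent errors should be well below that, and the encoder traces can readily confirm the tracking. Contact forces will still vary with direction, but on held trials the displacement we are asking about stays essentially the same.

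Next we ask whether the fit favours particular angles. Samples 45 degrees apart are adequate for broad tuning, although very narrowly tuned cells may settle near the tested directions. That would make a small, symmetric ripple without favouring one side. We just need the Gaussian to wrap around the circle so that 0 and 360 degrees are neighbours.

We should therefore expect an approximately flat histogram, with sampling scatter and no dominant direction. With 400 tuned neurons in eight bins centred on the tested directions, for example, we would see about 50 per bin, give or take 7.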